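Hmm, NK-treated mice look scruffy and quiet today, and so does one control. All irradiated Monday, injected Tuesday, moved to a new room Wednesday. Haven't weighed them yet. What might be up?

Most likely it's the irradiation, with the move adding stress, since an affected control points to something they all share. Check the delivered dose, as NSG and other scid mice usually get only 1 to 2.5 Gy, and NOG-IL-15 mice may need less, around 0.9 Gy. Mild effects should ease within days with support, but marrow suppression can bite in the second week.

Weigh and examine them all now, and check that each cage's water actually flows. An unfamiliar valve, a badly docked cage or a cold room can produce exactly this look. Give wet food and gel on the floor, warm part of the cage, and call the vet today about fluids. Cold, hunched or barely responsive mice, laboured breathing, or weight loss near your protocol limit (often 15 to 20%) need immediate assessment for euthanasia.

The NK cells may be adding cytokine toxicity, particularly if treated mice have lost clearly more weight than controls. In that case, use fewer, well-washed cells next time. For feeder-expanded cells going into human IL-15 mice, two final days without cytokines may also quieten them, though results vary between labs, so check weights and engraftment in a pilot. Infection is the other concern, especially if controls received the same vehicle, so culture any leftovers and arrange necropsy and cultures if one deteriorates.

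Trouble clustered by cage suggests husbandry, whereas similar losses across groups suggest irradiation. Weigh daily and check twice daily until they recover. Next time, move them a week beforehand and include an irradiation-only group.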